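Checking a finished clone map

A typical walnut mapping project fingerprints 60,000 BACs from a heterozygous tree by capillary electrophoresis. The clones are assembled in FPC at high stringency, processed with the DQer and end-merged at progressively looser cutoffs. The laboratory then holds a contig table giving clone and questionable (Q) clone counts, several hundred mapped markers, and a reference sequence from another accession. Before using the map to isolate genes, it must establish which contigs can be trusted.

The first contigs to inspect are those that remain rich in Q clones. The DQer merely repeats assembly at stricter cutoffs, so false joins supported by strong band sharing persist along with their Q clones. Because these chimeras form during the initial build, checking the weakest end-merges does not reveal them. Most may also withstand rebuilding at 1e-60, so stability is poor evidence of correctness.

1. **Rank the contigs.** Divide Q clones by total clones in each final contig. Give priority to values above about 20%, or double the map average, disregarding very small contigs with a single Q clone.

2. **Complete the sample.** Include contigs whose markers span linkage groups, taking the Q-rich ones first. Allow some capacity for late merges and random low-Q controls.

3. **Obtain independent anchors.** Align repeat-masked end sequences from clones throughout each contig to the reference. Require unambiguous placement, consistent orientation and a span within about twice the mean insert length, or 260 kb for 130 kb inserts. Where no reference is suitable, assay mapped single-copy markers on several clones from each part.

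4. **Interpret the anchors.** Two or more clones on each of two chromosomes identify a chimera. Search also for distant clusters on a single chromosome. Allelic clones can resemble duplications, but they align to the same interval.

5. **Resolve isolated conflicts.** Remove a single discordant clone or amend its marker assignment, retaining the contig. Such clones can account for half or more of marker conflicts.

6. **Repair confirmed chimeras.** Attempt a stricter rebuild, and separate the parts manually by their anchors if it fails. Each product should map to one region.

A high Q fraction never justifies splitting by itself. The threshold is provisional, findings vary among laboratories, and it may not apply to agarose fingerprints. Calibrate it by comparing confirmation rates in high-Q contigs and controls. When both end sequences and a reference are already available, screen all contigs computationally instead.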